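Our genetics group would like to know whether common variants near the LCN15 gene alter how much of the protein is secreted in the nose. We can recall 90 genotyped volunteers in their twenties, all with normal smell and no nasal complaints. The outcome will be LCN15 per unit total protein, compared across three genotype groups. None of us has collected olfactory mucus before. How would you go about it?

Most people would begin with a sponge guided into the olfactory cleft, since they can see where it sits and it returns concentrated fluid. Yet in young adults who smell normally, a head-down lavage is around ten times richer in LCN15 relative to total protein. Sponge samples usually show no band at loadings that work for lavage, and you cannot rank genotypes on undetectable signals.

Ask each volunteer to bend their knees and go face down until the forehead touches the floor. Deliver 1 mL of saline, warmed to 37 °C, into one nostril. After 1 minute, have them stand, and collect the outflow. Snap-freeze it in liquid nitrogen for storage at −80 °C. Bring every sample to 2.5 µg/mL total protein for ELISA, and calculate the ratio.

Keep the low values, because they occur in healthy people and could include the very effect you are seeking. If you add another gland protein, compare the two collection methods for it first. For LCN15, sample all 90 by lavage, with the collector blind to genotype.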